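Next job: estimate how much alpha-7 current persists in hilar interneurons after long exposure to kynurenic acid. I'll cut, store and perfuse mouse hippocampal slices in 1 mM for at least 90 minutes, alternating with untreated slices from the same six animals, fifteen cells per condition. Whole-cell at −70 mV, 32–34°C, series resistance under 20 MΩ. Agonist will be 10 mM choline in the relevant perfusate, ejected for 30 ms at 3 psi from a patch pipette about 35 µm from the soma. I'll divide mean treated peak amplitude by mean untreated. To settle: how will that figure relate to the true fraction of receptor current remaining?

A receptor in a treated slice meets kynurenic acid during cutting and remains in it through storage and recording. Ninety minutes is ample for equilibration, and a brief transfer in the same solution changes nothing. Because the choline is dissolved in the relevant perfusate, the puff also contains 1 mM kynurenic acid. The receptor is thus still fully exposed when its current peaks.

The cell also feels the puff mechanically. A resulting inward current would add to both means and push the ratio toward one. For example, an artifact equal to a tenth of the untreated response would turn a true 20% into about 27%. However, 3 psi for 30 ms from 35 µm is gentle, and any artifact is likely to be small beside a clear alpha-7 response. A few agonist-free puffs or a final methyllycaconitine application would confirm this.

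Choline could also compete with the blocker, but it is diluted on the way to the cell and delivered identically in both groups. Any competition is part of the response to this stimulus, and only limits extrapolation to other agonist concentrations.

The treated-to-untreated ratio should therefore be a fair estimate of the true fraction of peak alpha-7 current remaining, with no substantial systematic bias expected in either direction. It can be reported as the fraction persisting after at least 90 minutes in 1 mM kynurenic acid, with the drug still present, for this choline pulse.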